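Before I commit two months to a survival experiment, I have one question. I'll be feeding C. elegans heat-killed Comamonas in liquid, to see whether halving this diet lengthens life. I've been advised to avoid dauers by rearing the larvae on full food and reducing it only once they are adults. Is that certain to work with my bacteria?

It will keep the reduced ration from causing dauer in the worms you transfer, because adults cannot enter that stage. It does not guarantee longer life. Whether your half ration benefits adults or starves them is what the experiment has to settle.

The advice comes from liquid cultures fed heat-killed E. coli, where a twofold cut from a working ration can arrest larvae, although live cells can be diluted many times further. Its basis is experience with cultures rather than systematic measurement. Treat the margin for Comamonas as unknown, and don't give larvae less without first seeing them mature on it.

Your full ration also has to be a proven one. Seed three wells with 25–50 eggs each and look for adults on days 3–5. An adequate ration will bring them through in that window. If yours doesn't, the first thing to try is more food.

Then rear the whole cohort at the concentration that passes, confirm adulthood by eye, wash, and follow survival on half rations alongside a fully fed control.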